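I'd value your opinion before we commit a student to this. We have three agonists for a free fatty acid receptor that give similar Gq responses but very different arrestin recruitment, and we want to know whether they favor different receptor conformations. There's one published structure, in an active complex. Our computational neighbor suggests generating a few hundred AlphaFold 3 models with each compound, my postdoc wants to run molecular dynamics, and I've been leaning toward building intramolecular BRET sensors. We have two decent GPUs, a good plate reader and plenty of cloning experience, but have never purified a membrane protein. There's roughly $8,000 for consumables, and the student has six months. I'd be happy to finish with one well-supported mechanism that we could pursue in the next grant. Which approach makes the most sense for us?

I'd go with BRET, which suits your lab and is the only one of the three that measures the receptor's response to your compounds. AlphaFold 3 model frequencies aren't conformational populations, and dynamics from one active structure, with uncertain poses for greasy ligands, is unlikely to converge on two GPUs in six months.

Spend the first month establishing that the bias is real. Calcium and IP1 responses are amplified, so a partial agonist can look full for Gq yet recruit little arrestin. Collect concentration curves and time courses with a direct Gq sensor such as TRUPATH and with arrestin, at matched, low receptor expression, then calculate bias against one reference agonist. Keep fatty acid-free BSA low and constant, because albumin binds these ligands. If efficacy explains everything, that becomes your mechanism.

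In months two and three, build six to eight sensors, with NanoLuc on the C terminus and a FlAsH motif or HaloTag at several ICL3 positions. Start from a published design if your receptor has one, and check your reader's filters. Keep constructs that reach the surface and preserve the compounds' signaling differences. Expect changes of only a few percent, and aim for two working sensors, since one can't readily distinguish a different conformation from more of the same one.

Use the remaining time to compare saturating concentrations in at least four independent experiments, with vehicle and donor-only controls. A change in ligand rank order between sensors would be your strongest evidence. Repeat the key result in arrestin or GRK knockout cells, since arrestin binding can itself move the signal. I'd allow roughly $1,500 for cloning, $3,500 for substrates and labels, and $3,000 for culture and reserve.

If no sensor works by the end of month three, switch to GRK dependence and phosphorylation-site mutants, which could also carry a grant. Meanwhile, your postdoc can use docking and short simulations to nominate a few pocket mutations to test.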